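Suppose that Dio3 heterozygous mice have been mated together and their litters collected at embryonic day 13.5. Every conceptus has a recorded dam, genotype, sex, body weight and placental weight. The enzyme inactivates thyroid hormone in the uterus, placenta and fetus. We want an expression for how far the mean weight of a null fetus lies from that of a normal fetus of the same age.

Let μ be normal weight, S the shift shared by intercross fetuses, and G the additional effect of being null. The expected weights are W = μ + S for wild-type littermates and N = μ + S + G for nulls.

Thus N − W = G. However large S is, it cancels, so uniformly stunted litters appear unaffected.

Concurrent, matched wild-type × wild-type matings supply C = μ. Then W − C = S, and the desired total is N − C = G + S. Run both crosses and estimate both components, treating dams as replicates for S.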